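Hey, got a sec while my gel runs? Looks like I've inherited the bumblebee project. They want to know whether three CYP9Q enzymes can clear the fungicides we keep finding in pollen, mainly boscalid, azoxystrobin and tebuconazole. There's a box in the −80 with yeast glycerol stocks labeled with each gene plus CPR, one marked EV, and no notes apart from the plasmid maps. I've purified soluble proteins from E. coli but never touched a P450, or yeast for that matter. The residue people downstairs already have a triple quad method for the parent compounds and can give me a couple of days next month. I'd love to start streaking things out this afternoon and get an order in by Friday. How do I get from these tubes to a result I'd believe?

I'd make microsomes and measure NADPH-dependent loss of each parent against EV, your empty vector control, since that suits the method downstairs.

Check the maps for marker, promoter and whether EV carries CPR, the reductase partner. Assuming URA3 and a GAL promoter, streak today on glucose medium lacking uracil, allow three days at 30 °C, and confirm the inserts by PCR and sequencing. By Friday, order dropout medium, galactose, 5-aminolevulinic acid, 0.5 mm glass beads, protease inhibitors, NADPH, the fungicides and thiacloprid, a known substrate of several bee CYP9Qs.

- Grow 250 mL in selective glucose medium, wash, and induce at OD600 0.4 in selective medium with 2% galactose and 0.5 mM aminolevulinic acid for 16 to 20 hours. Leftover glucose blocks expression.
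- Bead-beat cold in buffered 0.6 M sorbitol with inhibitors, clear at 10,000 g, then pellet at 100,000 g for an hour. Freeze aliquots in buffer with 20% glycerol. There's no purification.
- Check for folded enzyme by a reduced CO difference peak at 450 nm, if someone can run one. Weak expressers can still be active, so also ask downstairs for a few early thiacloprid injections.
- Incubate 1 µM fungicide with 0.5 mg/mL protein and 1 mM NADPH in 100 mM phosphate, pH 7.4, at 30 °C, keeping solvent below 1%. At 0, 15, 30, 60 and 120 minutes, quench aliquots in three volumes of acetonitrile with internal standard and spin.
- Use three independent preps, with EV and no-NADPH controls. Freeze the extracts and inject the endpoints first to fit your two days.

Test the fungicides separately, because tebuconazole inhibits P450s, and use glass to limit sticking.

I'd believe a progressive loss of at least 20% beyond controls in all three preps, especially with a product appearing, so ask about adding +16 transitions. Thiacloprid turnover shows that a prep is active, but validating a negative takes an enzyme known to oxidize that same fungicide. If a fungicide comes up blank, even with active microsomes, try feeding induced whole cells for 24 hours alongside EV and look for product. That avoids damage during preparation and may reveal turnover the microsomes missed.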